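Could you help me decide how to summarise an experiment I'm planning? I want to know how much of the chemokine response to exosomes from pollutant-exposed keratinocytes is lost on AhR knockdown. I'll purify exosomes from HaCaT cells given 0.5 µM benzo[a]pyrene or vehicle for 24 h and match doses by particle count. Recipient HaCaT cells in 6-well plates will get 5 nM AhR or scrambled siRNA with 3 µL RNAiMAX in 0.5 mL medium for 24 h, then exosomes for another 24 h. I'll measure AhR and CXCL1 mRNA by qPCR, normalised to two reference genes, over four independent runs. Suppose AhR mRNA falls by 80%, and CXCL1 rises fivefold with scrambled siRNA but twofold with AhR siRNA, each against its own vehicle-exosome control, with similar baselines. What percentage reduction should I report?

I first need to decide what counts as the response. Each vehicle-exosome control sits at one, so the induced part is four units with scrambled siRNA and one unit with AhR siRNA. Since the baselines are similar, I can compare those increments directly. Comparing five with two would give 60%, but that includes basal expression, and even complete loss of induction would then score only 80%.

Could transfection toxicity be weakening the response? Three microlitres of RNAiMAX in 0.5 mL is fairly concentrated, so some stress is possible. To explain this result, though, it would have to remove much of the response selectively in the AhR siRNA wells. Both arms receive the same lipid and the same low siRNA dose, and the scrambled cells still respond fivefold. Reference-gene normalisation accounts for simple cell loss, and similar CXCL1 baselines argue against markedly different stress. Unless the knockdown wells show obvious detachment or much lower RNA yields, I would not consider toxicity a likely explanation.

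I also wonder whether to adjust for the incomplete knockdown. An 80% fall in mRNA need not mean an 80% fall in receptor activity, so scaling up would be unjustified. The remaining induction could reflect residual AhR or another pathway, but neither changes how much was lost on knockdown.

I would report a 75% reduction in the CXCL1 mRNA response above baseline, calculated as 100 × [1 − (2 − 1)/(5 − 1)]. I would calculate this within each run from linear fold changes and give the mean and confidence interval. My wording would be: "AhR knockdown (80% at the mRNA level) reduced CXCL1 induction by exosomes from benzo[a]pyrene-treated cells from fivefold to twofold, a 75% reduction in the increase above vehicle-exosome controls."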